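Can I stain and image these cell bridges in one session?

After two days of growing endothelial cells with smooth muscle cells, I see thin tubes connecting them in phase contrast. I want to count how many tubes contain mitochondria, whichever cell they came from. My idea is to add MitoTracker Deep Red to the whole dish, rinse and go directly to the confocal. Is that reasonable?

Yes, one session is fine. A day-long rest after staining matters when you label only donors and treat fluorescence in recipients as proof of transfer, since leaking dye then creates false positives. You are staining the whole dish to locate mitochondria, so no population has to remain unlabeled. Use 100 nM for 20 minutes at 37°C, rinse gently with warm medium to spare the tubes, and take live z-stacks. Divide the number of tubes containing mitochondria by the total examined, and report that as the fraction occupied.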